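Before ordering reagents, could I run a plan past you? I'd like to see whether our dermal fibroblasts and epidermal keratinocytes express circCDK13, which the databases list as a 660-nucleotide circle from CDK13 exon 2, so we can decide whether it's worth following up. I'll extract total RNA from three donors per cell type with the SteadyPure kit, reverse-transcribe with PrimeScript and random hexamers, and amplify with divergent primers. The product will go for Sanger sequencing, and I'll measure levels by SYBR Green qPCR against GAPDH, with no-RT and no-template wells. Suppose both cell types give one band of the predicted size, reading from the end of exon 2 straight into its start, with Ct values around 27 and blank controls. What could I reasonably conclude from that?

There's no RNase R step, I notice, and strictly speaking divergent primers detect a head-to-tail junction, which a linear molecule could also carry. So what else might give you this one? Genomic DNA would show up in the no-RT wells. A transcribed exon duplication wouldn't, but it would have to be present in all your donors, which is far-fetched. Template switching during reverse transcription tends to join short repeated sequences, and would hardly land exactly on both splice sites in sample after sample. Trans-splicing is possible, but it's rare compared with back-splicing, and your junction matches an already catalogued circle.

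None of those is likely enough to affect a decision about following up. I'd conclude that both fibroblasts and keratinocytes very probably express circCDK13. A Ct around 27 with blank controls is comfortably detectable, and normalising to GAPDH will give you a rough comparison between the cell types. Formal evidence of circularity can come with the later characterisation. Go ahead and order the reagents, and if you get that result, pursue it.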